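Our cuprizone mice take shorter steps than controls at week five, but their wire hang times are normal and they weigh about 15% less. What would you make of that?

My best bet is that the shorter steps reflect smaller, slower mice. Weighing 15% less is common on cuprizone, and although the corpus callosum is usually heavily demyelinated by week five, ordinary walking often changes little. I wouldn't call it a motor deficit yet.

I would consider three explanations, in this order:

- They may be walking more slowly, which shortens stride in any mouse. Plot stride against speed for each run. If both groups fall on the same line, speed explains it. On a treadmill at a fixed speed, you can skip this one.
- They may simply be smaller. Measure nose to tail base or tibia length, since weight alone confuses thin with short. Fit stride against group, speed and body length, with mouse as a random effect, and see whether the group difference survives.
- They may have a mild coordination deficit. That becomes more convincing if the difference persists after adjustment and comes with a wider hind base, more variable strides or poorer interlimb coupling.

The normal wire hang argues against marked weakness, but lighter mice have less to hold up, and the test says little about coordination. Compare weight multiplied by hang time, and check whether most animals reached the cutoff, which would hide a difference.

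Next time, record a baseline and collect at least three uninterrupted runs per mouse within a common speed range. Add foot slips on 12 mm and 6 mm beams, or use a complex wheel with irregular rungs if you can get one, as it is more sensitive to cuprizone deficits. If size and treatment remain inseparable, include controls fed to match the cuprizone group's weight.

If this cohort is still going, retest one to two weeks after withdrawal. Weight usually rebounds before remyelination is complete, so a stride that recovers with it points towards general condition. Keep a few mice for callosal myelin staining at week five to confirm that the diet worked.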